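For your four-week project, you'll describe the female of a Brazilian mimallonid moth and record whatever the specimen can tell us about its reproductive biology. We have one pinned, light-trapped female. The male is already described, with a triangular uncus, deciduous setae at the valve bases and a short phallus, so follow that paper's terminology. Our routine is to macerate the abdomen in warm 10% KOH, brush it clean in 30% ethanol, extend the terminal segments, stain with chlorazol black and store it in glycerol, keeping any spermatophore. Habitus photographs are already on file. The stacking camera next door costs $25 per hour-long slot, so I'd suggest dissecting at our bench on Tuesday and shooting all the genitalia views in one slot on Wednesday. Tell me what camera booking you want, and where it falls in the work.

A single Wednesday slot works if Tuesday's preparation removes nothing I need to record. KOH destroys soft tissue, but the description rests on cuticle, and our routine already keeps any spermatophore. Extending the segments changes their resting position, which alone hardly justifies another booking. Chlorazol black and a night in glycerol should do no harm.

Brushing gives me more pause, because the male has deciduous setae at his valve bases. They detach readily and sit where he grips the female, so they could be left on her during copulation. A light-trapped female may well have mated. If she carries his setae around the ostium or between the terminal segments, they would be evidence of mating, and their arrangement might suggest a plug. I don't know that this species transfers them, but they would look much like the loose scales I am supposed to brush away. By Wednesday their position would be lost, and we have no second female.

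Could the habitus photographs cover this? They are unlikely to show the underside of the abdominal tip in enough detail. Could I just save the washings? That would keep the setae without showing where they had been. Even the KOH bath could loosen them, so the first images need to come before maceration, and $25 is little for a record I cannot make later. Setae tucked into a fold might only appear once the abdomen softens, so the dry view cannot rule them out.

I'm unsure whether I'll find any, but confident about the order. Please book two slots, $50 in total: one first thing Tuesday for ventral and lateral views of the untreated abdominal tip, and one Wednesday for the finished genitalia. After KOH and before brushing, I'll inspect the ostium and folds at our bench, sketching any lodged setae in place and saving them for comparison with the male's.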